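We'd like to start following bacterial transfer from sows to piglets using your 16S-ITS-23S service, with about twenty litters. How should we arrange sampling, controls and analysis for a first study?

I'd follow each sow and three tagged piglets through weaning, and ask whether piglets share more sequence variants with their mother than with other sows in the room. The litter is your unit of replication. Avoid cross-fostering where possible, and record parity, pen, antibiotics and creep feed.

Collect sow faeces a few days before farrowing, then faeces, vaginal and teat swabs, and colostrum at birth. Take piglet rectal swabs on days 1, 7 and 21, and a week after weaning, with another sow faecal sample on day 21. Swab each pen before the sow enters. That makes 380 samples before controls. If money is tight, bank everything and start with sow faeces and days 7 and 21. Change gloves between animals, chill samples immediately and freeze at −80°C the same day.

Pilot two litters first, because colostrum and newborn swabs may yield too little intact bacterial DNA for a roughly 4.5 kb amplicon. Short 16S is the fallback for those, at lower resolution. Use one extraction method with moderate bead beating. Include air swabs at each visit, and an extraction blank, PCR blank, whole-cell mock and a few duplicates on each plate. Spread litters across plates, and keep low-biomass samples away from faeces, since well-to-well leakage looks just like transfer.

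Long amplicons can miss even abundant genera, though not every kit or strain is affected. Check that every mock member appears, and run short 16S on the pilot DNA too. If important genera drop out, use short reads for composition and long reads for sharing.

Aim for 10,000 to 20,000 reads per sample, and confirm before submitting that the read accuracy supports exact variants. Compare mother and non-mother sharing at each age, permuting sow identities across whole litters within rooms. Variants found in only one or two sows are the most informative. One strain can carry several different operons, so don't count each variant as a separate transfer. Treat sharing as a minimum, since a sow may carry a variant that went undetected.

Matching operons support transfer but don't prove strain identity. Freeze some material in glycerol so you can confirm key matches by isolate sequencing, or use shotgun metagenomics for abundant organisms. To separate birth exposure from nursing and pen effects, follow up with planned cross-fostering.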